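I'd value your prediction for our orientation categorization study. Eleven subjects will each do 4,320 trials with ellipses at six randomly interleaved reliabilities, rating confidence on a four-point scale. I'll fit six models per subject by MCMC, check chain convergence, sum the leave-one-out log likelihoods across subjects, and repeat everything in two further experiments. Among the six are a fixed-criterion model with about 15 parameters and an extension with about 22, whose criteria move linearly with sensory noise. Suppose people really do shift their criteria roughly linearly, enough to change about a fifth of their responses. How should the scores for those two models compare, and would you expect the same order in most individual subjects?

Leave-one-out scoring asks how well a model predicts each trial when fitted to the others, so extra parameters help only if they capture something repeatable. Seven unnecessary ones would cost a few log-likelihood units per subject. Here they capture a real shift, which the fixed model can't reproduce across six reliabilities.

A fifth of 4,320 is about 860 altered responses. If modelling the shift gains a few tenths of a unit for each, that's roughly 100 to 400 units per subject.

Could the ranking depend on having chosen leave-one-out, given that other metrics punish flexibility differently? AIC would charge 7 units for the extra parameters, and even BIC would charge only 3.5 × ln(4,320), or about 29. Both are well below the likely gain, so switching metrics wouldn't reverse it.

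I'd expect the linear model to win decisively, by roughly a thousand to several thousand units summed over subjects. It should also win in most or all individuals, with close scores only for someone who barely shifts their criteria.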